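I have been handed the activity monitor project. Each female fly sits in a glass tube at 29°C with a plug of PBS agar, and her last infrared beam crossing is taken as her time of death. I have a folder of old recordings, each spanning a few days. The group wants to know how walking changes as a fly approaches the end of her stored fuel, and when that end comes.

The last crossing tells me when she died, but I need to know whether she was empty. PBS gives her mostly sodium chloride and no trace metals, and flies can die on it days earlier than their reserves dictate. Precise timing cannot repair that.

I'll make plugs from the mineral base of the holidic diet. For a litre, I'll autoclave 20 g agar in 850 mL water, then at 60°C add 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Separate stocks will supply CaCl₂·6H₂O and MgSO₄ (250 mg each), FeSO₄·7H₂O and ZnSO₄·7H₂O (25 mg each), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg) before I top up. I should check those remembered amounts.

Recordings may need ten days, so I'll hold 65% humidity and replace tubes every second day.

Because the evidence is slim, I'll also load PBS, water agar and pH-matched mineral plugs without acetic acid, which carries a few calories. Spare flies will provide triglyceride and glycogen readings near death before I call any behaviour a sign of exhaustion.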